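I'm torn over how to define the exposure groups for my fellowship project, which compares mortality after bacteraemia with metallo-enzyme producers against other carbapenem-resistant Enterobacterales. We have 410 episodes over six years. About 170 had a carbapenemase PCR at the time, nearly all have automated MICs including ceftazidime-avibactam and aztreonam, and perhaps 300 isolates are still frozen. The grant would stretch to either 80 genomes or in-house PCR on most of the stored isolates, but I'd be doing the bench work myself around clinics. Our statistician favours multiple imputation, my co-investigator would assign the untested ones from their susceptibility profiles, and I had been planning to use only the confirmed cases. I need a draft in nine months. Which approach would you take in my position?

I'd spend the grant on PCR, define exposure by genotype, and use multiple imputation for what remains. Confirmed cases alone would cost you power and invite bias, since testing at the time was unlikely to be random.

First match the freezer list against the 240 untested episodes. If 300 isolates survive, at least 130 belong to that group, taking you to around 300 or more typed episodes. Test those for NDM, VIM, IMP, KPC and OXA-48-like, blind to outcome, plus about 20 previously typed isolates to check agreement. With boiled lysates and weekly batches of 24 to 30, allow three months including setup. Revive them with an ertapenem disk on the plate and pick nearby growth, because stored isolates can lose plasmids.

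Your co-investigator's idea belongs in the imputation model. Ceftazidime-avibactam resistance strongly predicts a metallo-enzyme, whereas aztreonam helps less because ESBLs often coexist. However, some producers test susceptible to ceftazidime-avibactam, so assigning by profile would put them in your comparison group. The share varies by collection, so type isolates whatever their MIC and count how many of your gene carriers test susceptible. Include the MICs, species, year, mortality and all analysis covariates in the model. Prespecify confirmed-only and phenotype-assigned groupings as sensitivity analyses.

Eighty genomes would suit a question about clones, but leave too many episodes unclassified for yours. I'd stop bench work at month four to protect the writing time. If recovery is poor or clinics swallow your bench days, type a random sample of the untested isolates and impute the rest.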